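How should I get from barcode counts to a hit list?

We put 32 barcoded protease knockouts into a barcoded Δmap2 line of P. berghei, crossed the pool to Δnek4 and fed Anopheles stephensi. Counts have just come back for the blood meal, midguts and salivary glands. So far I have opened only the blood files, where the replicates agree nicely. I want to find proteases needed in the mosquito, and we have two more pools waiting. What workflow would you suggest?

Best answer: Build the remaining pools in Δhap2, and treat any Δmap2 hits as provisional. Being male-sterile and healthy in blood does not make a line neutral after fertilization. With Δnek4 males, expect the Δmap2 barcode to make up a consistent half of blood reads, then a smaller and much less consistent fraction in oocysts and sporozoites. Faulty sporozoite development is suspected. The evidence is narrow and comes from A. coluzzii, so check it in your mosquitoes.

1. Open the other files and work out background / (background + target) reads separately for every replicate. Provided each mutant has exactly those two barcodes, it should stay at 50%. Judge the spread against your blood samples. If it sags or jumps around in mosquitoes, switch female lines, and don't assume the sequencing went wrong.

2. Put a small Δhap2 cross through the same test, right through to glands. Take blood from day 5 after transfection, when the drug has cleared parasites with no target barcode. Dissect midguts around day 12 after feeding and glands on day 21.

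3. Keep pools near 30 mutants, with four replicates of roughly 50 mosquitoes, since only about 20 oocysts develop in each. Passage through mice as little as possible, and don't trust mutants that start under about 1%.

4. Express each target as a fraction of target reads only, then divide its midgut and gland values by its value in the blood those mosquitoes drank. With total reads as the denominator, background loss makes everything appear to gain. This won't repair a poor line, because genetic interactions remain.

5. Make sure knockouts with known transmission defects drop out. Run the pool in wild-type parasites to look for background interactions in blood, and remake hits as clones.

Be careful with negatives too. The male's intact copy can cover for a gene from the zygote onward, and an oocyst that copies its DNA without making sporozoites looks fine until you sample glands.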